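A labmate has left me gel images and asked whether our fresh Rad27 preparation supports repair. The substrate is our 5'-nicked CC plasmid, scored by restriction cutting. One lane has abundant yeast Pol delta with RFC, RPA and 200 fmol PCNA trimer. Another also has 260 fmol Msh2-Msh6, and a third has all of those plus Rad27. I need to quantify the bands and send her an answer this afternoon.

Subtracting the first lane from the third could make me condemn good Rad27. The first reflects Pol delta strand displacement, which I can recognize by one slow, flap-bearing fragment. Her Msh2-Msh6 is at 1.3 times PCNA, enough to nearly erase that signal through PCNA interaction, with no need for mispair binding.

I therefore expect product, then almost nothing, then recovery if Rad27 works. I will subtract lane two from lane three and report normally sized product separately. I will also ask her to repeat lane two with excess PCNA, which should bring displacement back.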